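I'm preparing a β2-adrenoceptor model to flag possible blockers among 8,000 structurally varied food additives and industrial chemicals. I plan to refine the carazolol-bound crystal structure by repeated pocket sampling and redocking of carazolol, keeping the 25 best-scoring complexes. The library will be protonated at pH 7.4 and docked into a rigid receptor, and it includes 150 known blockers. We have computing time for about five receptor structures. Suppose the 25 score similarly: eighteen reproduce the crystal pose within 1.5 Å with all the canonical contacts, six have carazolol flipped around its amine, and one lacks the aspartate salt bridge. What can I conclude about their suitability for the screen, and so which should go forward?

Eighteen complexes recover the crystal pose and contacts, six flip the ligand, and one loses the aspartate salt bridge. Since the scores are similar, the tempting choice is to discard seven and take five representatives of the eighteen.

If those five then screened badly, what would explain it? Protonation at pH 7.4 is an unlikely culprit, since it gives typical blockers their charged amine. The inactive starting structure suits blockers, and 1.5 Å is a reasonable pose tolerance. The stronger explanation is that every pocket was shaped around carazolol and then judged with carazolol. Side chains can close around its flat ring system, reproducing its pose beautifully while excluding blockers with other shapes or longer substituents.

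That is a real risk here, because the library is varied and a rigid receptor cannot relax. The eighteen are shown to accommodate carazolol correctly, but their ability to rank other blockers above nonbinders is untested. Likewise, a wrong carazolol pose does not establish that the other seven pockets are poor, since the ligand is removed before screening.

The 150 known blockers allow a direct comparison. The budget is about 40,000 dockings. Docking 60 varied blockers and 240 presumed nonbinders into all 25 models and the unrefined crystal structure costs 7,800, leaving enough for four full screens. The nonbinders need similar size, charge and greasiness, or a model could win just by favouring cations.

I would run that small comparison and advance the four structures that together recover the most diverse blockers near the top of the ranking, whichever pose group they came from. The remaining 90 blockers should stay out of selection, separated by scaffold where possible, as a check in the full screen. I am confident that the redocking results alone cannot identify the best receptors, although I cannot predict whether any refined model will beat the crystal structure.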